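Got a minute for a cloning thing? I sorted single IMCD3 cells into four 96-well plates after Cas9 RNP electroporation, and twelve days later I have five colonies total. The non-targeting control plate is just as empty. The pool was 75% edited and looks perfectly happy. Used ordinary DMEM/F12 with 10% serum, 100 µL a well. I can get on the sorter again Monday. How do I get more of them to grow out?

Your best bet is conditioned medium and a gentler sort. With the control equally empty and the pool healthy, the cells are probably struggling with isolation or sorting stress, or missing the wells.

Collect medium from subconfluent parental cells after 24 hours, filter it at 0.22 µm, and mix it 1:1 with fresh, bringing serum to 20%. Preload 150 to 200 µL per well and fill the outer wells with PBS against evaporation. Adding 10 µM Y-27632 for the first few days may also help.

On Monday, use the recovered pool in log phase, a viability dye, and a 100 µm nozzle at about 20 psi in single-cell mode. Have the operator check alignment by depositing drops on a plate lid. Get the plates into the incubator promptly and leave them for five to seven days before feeding.

Alongside, hand-plate two plates at 0.5 cells per well in the same medium. If only those grow, the sorter is the problem. As a fallback, seed 100 to 300 cells per 10 cm dish and pick colonies with cloning rings, recloning any with mixed genotypes.

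Freeze some pool now, and genotype your five colonies as they expand. At 75% editing, you may already have a knockout.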